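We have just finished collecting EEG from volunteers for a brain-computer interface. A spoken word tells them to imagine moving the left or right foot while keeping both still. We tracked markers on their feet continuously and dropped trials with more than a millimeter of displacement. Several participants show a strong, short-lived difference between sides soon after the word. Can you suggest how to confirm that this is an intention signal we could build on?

The standard check is to cross-validate an EEG classifier, but that also rewards signals from submillimeter foot movements that follow the instruction.

Instead, start by classifying left versus right from the markers alone, separately for each participant. Use retained trials, a pre-word baseline, and cross-validated linear discriminant analysis across the cue and imagery periods. Judge accuracy against shuffled labels.

Base your intention claim on whether the brief signal persists in people whose markers reveal nothing. For everyone else, flag it as possibly movement-related. Add electromyography to catch tensing without displacement.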